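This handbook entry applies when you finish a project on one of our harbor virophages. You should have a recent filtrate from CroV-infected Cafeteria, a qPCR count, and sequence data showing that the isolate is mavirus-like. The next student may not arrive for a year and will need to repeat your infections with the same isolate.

1. Preserve the isolate in cells, because freezing reportedly inactivates free particles, although evidence is limited.
2. Incubate twice-filtered (0.22 µm) virophage for a week with a host lacking inducible virophages, so none contaminate later harvests. Omit CroV so cells survive while it integrates.
3. Clone and cryopreserve qPCR-positive cells, giving your successor a consistent source.
4. Revive a vial and add CroV, which reactivates the virophage.
5. Since yields are low, amplify once in unmodified host, using 0.1 infectious CroV and at most 0.01 infectious virophage per cell to limit CroV inhibition. Confirm recovery before handing over.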